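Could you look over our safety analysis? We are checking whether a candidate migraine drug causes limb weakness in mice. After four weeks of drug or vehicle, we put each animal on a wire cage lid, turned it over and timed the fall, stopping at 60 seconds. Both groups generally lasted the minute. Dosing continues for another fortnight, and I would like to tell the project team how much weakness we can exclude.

Most people would start with a confidence interval for the difference in hang time. However narrow, it cannot exclude substantial weakness. A weakened mouse can last the minute by staying put, hooking its hind paws over the wires and anchoring its tail.

Use the remaining fortnight as follows.

1. Repeat the lid test on video, scoring movement time, hooking and tail wrapping.
2. Mount a metal rod, 3 mm thick and about 90 cm long, between posts roughly 60 cm above padding.
3. Give each mouse three trials of up to 60 seconds. Record fall time, hind paw lifting and travel. Reaching a post counts as success. Healthy mice usually inch along upside down, while impaired ones dangle.
4. Compare groups trial by trial, since practice may help only controls. Use Welch's test, or censor successes at 60 seconds if they are common.

Support for this approach comes from one mutant line, so confirm that most vehicle mice manage after practice and that times agree with the footage. A rod deficit could also reflect coordination or trunk control. For now, tell the team that strength is unresolved.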